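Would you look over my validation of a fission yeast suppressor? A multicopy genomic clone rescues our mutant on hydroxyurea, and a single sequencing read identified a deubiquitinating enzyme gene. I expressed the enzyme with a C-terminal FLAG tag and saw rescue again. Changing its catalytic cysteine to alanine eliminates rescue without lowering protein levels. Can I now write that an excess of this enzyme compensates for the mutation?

So far, you can write that the tagged enzyme is sufficient and needs its catalytic activity. Whether the ordinary enzyme suppresses is still open. Genomic fragments sometimes break within a gene, attaching a vector-encoded tail to its product. When suppression comes from that disrupted terminus, FLAG can supply a false confirmation.

1. Sequence each insert–vector junction and locate the gene's own start and stop. Translate any open frame that crosses into the vector.
2. Make an untagged, full-length clone from wild-type DNA in that vector, including the natural promoter and 3′ UTR.
3. Spot it with the library clone, FLAG construct and vector control on the same hydroxyurea plates. Comparable rescue justifies your sentence.
4. If it fails and the library gene is altered, recreate that allele and test it beside the FLAG version with matching regulatory regions. If both work, no particular tail is required. If only the library allele works, separate its truncation from its extension.

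Evidence on how often this happens is thin, and some shortened hits suppress perfectly well when intact. Step 3 settles it for yours.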